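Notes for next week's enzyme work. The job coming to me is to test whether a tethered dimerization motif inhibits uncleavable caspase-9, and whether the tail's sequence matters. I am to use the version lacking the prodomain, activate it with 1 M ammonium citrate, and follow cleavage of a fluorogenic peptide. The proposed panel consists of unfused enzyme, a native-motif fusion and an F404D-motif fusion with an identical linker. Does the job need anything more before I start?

The part to think about is the F404D tail, because it isn't harmless everywhere. Even though the mutation disrupts the native dimer interface, that tail completely inhibits full-length uncleavable caspase-9 on Apaf-1 apoptosomes. In that assay I would use a scramble of the native residues on the same linker and compare it with unfused protein.

My enzyme is uncleavable too, but that alone doesn't make the control fail. It lacks the prodomain and will be activated by 1 M ammonium citrate, and under those conditions the F404D fusion has about the same activity as the unfused enzyme. Whatever explains the difference between the two assays, the proposed control suits mine.

So the procedure is the ordinary one:

1. I'll check the purity and concentration of all three proteins, so that unequal amounts can't pass for inhibition.
2. I'll prepare one batch of assay buffer, arranging the additions so that every reaction ends up at 1 M ammonium citrate.
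3. I'll dilute the proteins to the same concentration and give them the same activation time and temperature.
4. I'll add equal substrate to replicate wells, include blanks without enzyme, and read everything in one run.
5. I'll take slopes from the linear part of each trace, subtract the blank, and divide each fusion's rate by the unfused rate.
6. I'll look for a ratio near one for the F404D tail and a clearly lower ratio for the native tail. Together, those would show that inhibition depends on the sequence attached.

The panel already contains its own check, since the control runs beside unfused enzyme in the actual assay. A later change of protein form, activator or buffer would mean running that comparison again.

No extra cloning is needed. I'll keep the F404D tail and start with the three proteins proposed.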